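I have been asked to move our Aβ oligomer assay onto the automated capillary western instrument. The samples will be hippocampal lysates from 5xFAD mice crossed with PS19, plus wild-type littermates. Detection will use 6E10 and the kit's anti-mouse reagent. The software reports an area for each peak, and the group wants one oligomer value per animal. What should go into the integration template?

These mice make human tau, which affects the peaks I can count. On conventional 6E10 blots, PS19 hippocampus shows a roughly 55 kDa band with no human APP present. That finding doesn't establish what happens in capillaries or in this cross, but I should allow for it. Wild-type samples alone could falsely reassure me.

I'll give that region its own window and omit it from the total, even though genuine Aβ could go with it. Apparent sizes can shift in capillaries, so I'll check the window using PS19-only lysate matched for age, region and extraction.

Should we need the peak, I'll run equal amounts of cross, PS19-only and wild-type lysate with and without 6E10, at identical detection settings. That distinguishes primary from secondary binding. It can't show that the protein is tau, which is only the probable culprit. For signal without primary, I'll deplete IgG and repeat. For 6E10-dependent signal in PS19, I'll compare tau immunodepletion with mock depletion. Clean controls would still need an end-specific Aβ antibody.

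The template will exclude this peak until it is identified as Aβ.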